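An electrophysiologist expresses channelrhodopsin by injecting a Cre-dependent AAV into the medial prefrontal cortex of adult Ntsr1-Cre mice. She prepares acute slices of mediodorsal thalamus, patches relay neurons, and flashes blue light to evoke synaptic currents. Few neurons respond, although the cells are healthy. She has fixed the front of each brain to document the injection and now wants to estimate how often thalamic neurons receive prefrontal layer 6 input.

A light-evoked current requires both a connection and opsin in the connected axon. The responding fraction is therefore roughly the connected fraction multiplied by the chance that a connected neuron has an excitable, labeled input. Dividing responders by patched cells estimates connectivity only if that chance is near one.

Here it could be near zero. Prefrontal Ntsr1-Cre labeling is inconsistent across labs: it can occupy a small accumbens-projecting layer 5a population and spare layer 6 (GN220), or lie mainly in layer 6 corticothalamic cells with some layer 5 (a line listed as GN209). Whether founder line accounts for this remains untested.

It follows that she must establish what carries the opsin. She should confirm her line, immunostain the opsin's tag in the fixed tissue, and count cells by layer. FoxP2 marks layer 6, and layer 5a lies between the calbindin and Ctip2 bands. She should then image axons in both accumbens and thalamus. If layer 6 is unlabeled, the silent recordings say nothing about its connectivity, and FoxP2-Cre, checked the same way, is the better driver.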